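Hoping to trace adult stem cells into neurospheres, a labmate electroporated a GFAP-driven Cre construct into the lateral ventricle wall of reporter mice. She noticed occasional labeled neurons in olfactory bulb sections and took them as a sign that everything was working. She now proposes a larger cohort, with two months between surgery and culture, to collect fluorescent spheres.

The larger cohort would probably supply almost none. This route labels mainly the ependymal layer and essentially skips the sphere-forming lineage, despite the GFAP promoter and the two-month delay. The labeled population does make a few neurons, which explains her sections, but it produces only transient groups of 5-10 cells when cultured. She should instead give tamoxifen to GFAP-CreERT2 reporter animals, accepting recombination in deeper astrocytes. Because this advice rests on few animals, she can first compare about three mice per method, scoring only full-sized spheres that can be passaged.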